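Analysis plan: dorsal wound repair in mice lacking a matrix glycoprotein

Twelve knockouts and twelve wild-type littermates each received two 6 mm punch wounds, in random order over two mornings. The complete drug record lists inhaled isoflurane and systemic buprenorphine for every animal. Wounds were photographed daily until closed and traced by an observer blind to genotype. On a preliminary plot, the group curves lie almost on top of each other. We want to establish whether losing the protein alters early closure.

**Design check.** Overlapping curves can mislead when bupivacaine has been injected at the wound site. It can slow closure for days and remove a genotype gap even when every mouse receives it. Evidence for this is narrow and reports are mixed, so a lab using it should check against saline. Our animals received only isoflurane and a systemic opioid. With no local anaesthetic involved, we will run the ordinary two-group analysis without extra arms.

**Steps.**

1. Divide each wound's daily area by its day 0 area to obtain f(t).
2. Average the two wounds within each mouse. They share an animal, so the sample size is twelve per genotype.
3. Calculate each mouse's area under the curve by summing [f(t) + f(t+1)]/2 over daily intervals. Larger values mean slower closure.
4. Use days 0–5 as the primary outcome. Treat the full curve and closure day as secondary, because wounds that lag early can still finish on time.
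5. Estimate the knockout mean minus the wild-type mean, with a 95% confidence interval.
6. Confirm that wild-type skin of this strain expresses the protein. Test a second background before generalising, since a knockout may show little effect where normal expression is low.
7. If a deficit emerges, attempt rescue by applying the protein and its vehicle to paired wounds in knockouts.

**Interpretation.** If the interval includes zero and excludes a biologically meaningful change, we will conclude that losing the protein has no appreciable effect on early closure under these conditions. If it includes both zero and a meaningful change, we will call the result inconclusive.

**Reporting.** We will state the strain, sex, dressing and drug doses, including buprenorphine, because systemic analgesics may also influence healing.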